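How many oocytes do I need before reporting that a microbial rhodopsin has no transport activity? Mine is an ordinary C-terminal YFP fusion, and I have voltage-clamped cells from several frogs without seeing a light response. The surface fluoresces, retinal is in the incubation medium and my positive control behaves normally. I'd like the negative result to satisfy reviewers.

More oocytes won't settle it, because they would all express the same construct. Some functional rhodopsins lose their current when YFP, or even a little epitope, is attached directly to the tail. Seeing the fusion at the surface doesn't rule that out.

Spend your next batch on a side-by-side test of your fusion, your control and two additions:

- Express the rhodopsin without any tag, preserving its natural C terminus. If this works, the tag was the likely culprit.
- Build a version with the Kir2.1 Golgi trafficking signal between rhodopsin and YFP, and the Kir2.1 ER export signal after YFP. Trim any predicted targeting peptide and lead with rat gastric H+/K+-ATPase β-subunit residues 1–105 plus ten N-terminal residues of Coccomyxa rhodopsin.

You need both, since a bare rhodopsin may reach the membrane too inefficiently to measure. Plenty of direct fusions work, and this layout was developed on essentially one protein, so rescue isn't guaranteed. Report "undetermined" for now, and if all versions remain silent, seek a different assay using untagged protein.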